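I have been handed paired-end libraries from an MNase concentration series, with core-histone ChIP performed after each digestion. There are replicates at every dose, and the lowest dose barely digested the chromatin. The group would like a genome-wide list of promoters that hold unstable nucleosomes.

My instinct is to find nucleosome-sized peaks that disappear as the dose rises. But a fragile particle is already cut internally at the lowest dose, so that peak may never exist. Including every length won't rescue it, because intact nucleosomes swamp the few percent of fragments that are short. What I need above all is the lightest digest's short fragments, on their own scale.

I'll disable any minimum-length filter and split each library into under 140 bp and 140–200 bp, checking that the boundary sits just below the mononucleosome peak. After pooling consistent replicates within each dose, I'll convert each class to counts per million (CPM) of its own total. These relative scores need no spike-in.

Is there enough depth? Fragment count × 170 / mappable genome size should exceed 240 overall and 1.3 for light-digest short fragments. Near that limit, missing calls say little.

I'll call candidates from the light-digest short track and ordinary nucleosomes from the longer class pooled across doses. A candidate needs five fragments, plus either no overlap with an ordinary nucleosome or at least fourfold more short than long CPM in the lightest digest. That removes debris from merely accessible nucleosomes.

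Next I must show fading. I'll regress log2(short CPM + pseudocount) on log2(MNase concentration), using the median of sample medians as the pseudocount, and remove the slopes' GC trend with LOESS at span 0.1. With score and rank both scaled to a range of one, I'll call the low tail fragile up to where the smoothed curve's slope first falls below one. Promoters qualify if a call lies within 200 bp upstream of the start site.

Finally, I'll look for a light-digest short peak inside the mononucleosomal trough, with heavy-digest short fragments following the ordinary array instead. The ChIP lets me attribute this to histones, but I can't tell unwrapped nucleosomes from hexasomes.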